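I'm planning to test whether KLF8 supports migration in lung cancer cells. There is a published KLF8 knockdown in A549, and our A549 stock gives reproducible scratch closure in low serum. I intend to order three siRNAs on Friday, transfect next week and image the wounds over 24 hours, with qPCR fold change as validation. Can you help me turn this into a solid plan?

Hold the order. KLF8 mRNA is nearly absent from untreated A549 cells, so siRNA there is unlikely to be informative. Fold change would conceal this by calling any control signal one.

You can verify this yourself. Take control columns from several unrelated A549 RNA-seq studies, noting treatments or doubtful identities, and compute 1,000,000 × KLF8 / protein-coding total. Repeated values under about one, where TBP is readily detected, deserve more weight than the knockdown paper. Screen other lung lines the same way.

Compare promising lines with your A549 by intron-spanning qPCR, including a positive sample and reactions lacking reverse transcriptase or template. Report raw Cts and 2^−(Ct KLF8 − Ct TBP). A Ct around 35, or roughly five or more cycles behind TBP, should worry you. Confirm protein using an antibody that distinguishes positive from negative lysates.

Keep A549 for silencing only if your stock convincingly expresses KLF8 in low serum. Otherwise, switch lines, or overexpress against empty vector to ask whether KLF8 can drive migration. Any eventual knockdown needs protein loss, concordant siRNAs and siRNA-resistant rescue.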